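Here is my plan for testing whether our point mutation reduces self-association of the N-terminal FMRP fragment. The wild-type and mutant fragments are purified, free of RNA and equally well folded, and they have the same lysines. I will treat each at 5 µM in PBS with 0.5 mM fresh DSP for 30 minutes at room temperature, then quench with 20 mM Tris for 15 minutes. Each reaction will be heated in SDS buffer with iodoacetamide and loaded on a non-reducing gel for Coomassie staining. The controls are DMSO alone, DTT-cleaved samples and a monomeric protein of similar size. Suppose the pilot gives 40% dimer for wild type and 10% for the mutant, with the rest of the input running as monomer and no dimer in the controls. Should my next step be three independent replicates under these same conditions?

A fourfold difference in trapped dimer is worth pursuing, provided the crosslinker has treated both proteins alike. DSP reacts with amines, removing positive charge and adding a somewhat hydrophobic group, so it can perturb the association it is reporting. But your fragments have the same lysines, are equally well folded and receive the same dose, which leaves little reason to expect unequal modification. With RNA absent, you also need not worry about two fragments being brought together on one strand.

Could the band arise without specific association? At 5 µM, random collisions should yield little crosslinked product, and your monomeric protein confirms that under these conditions. A non-reducing gel would preserve dimers joined through the fragment's own cysteines, but those would appear in the DMSO lane too. That lane also shows that the solvent alone produces no SDS-resistant dimer, and loss of the band with DTT is what a DSP link predicts.

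The disulfide in DSP could be shuffled by cysteines exposed during heating, making or breaking links after the reaction. Your iodoacetamide caps those thiols, and by then Tris, at a twentyfold excess over the starting reactive ester groups, has had time to quench the reagent. Nor is the mutant's missing dimer hiding in aggregates in the well, since monomer and dimer account for the input.

The percentages will not be equilibrium dimer fractions, because crosslinking accumulates over thirty minutes and depends on how the lysines sit across the interface. You therefore cannot turn them into a fourfold change in affinity. For your question, though, reduced self-association is the most straightforward reading, and with wild type at 40% you are well short of a ceiling that would hide a difference. Both bands should be measurable by Coomassie.

What the pilot cannot tell you is how much the result varies between experiments. I would expect a gap this large to hold, even if the numbers shift. So yes, run the three independent replicates under the same conditions.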